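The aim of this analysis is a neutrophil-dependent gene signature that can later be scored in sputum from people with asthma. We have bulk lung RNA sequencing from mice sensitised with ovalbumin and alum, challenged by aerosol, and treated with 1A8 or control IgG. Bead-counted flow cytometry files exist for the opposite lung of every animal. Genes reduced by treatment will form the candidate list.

Eosinophils will be counted before any gene is labelled, because in allergic lungs they can express Ly6G and fall under 1A8, putting eosinophil-dependent genes on our list. We will compare absolute numbers of Siglec-F-positive, CD11b-positive, CD11c-low, high-side-scatter cells, ignoring Ly6G when gating. If numbers are maintained, selection proceeds. Otherwise, we will sequence anti-CCR3 and corresponding isotype groups, after verifying neutrophil preservation and at least equivalent eosinophil removal. Genes reduced only by 1A8 will enter the signature. Genes reduced by both antibodies will be withheld as unresolved.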